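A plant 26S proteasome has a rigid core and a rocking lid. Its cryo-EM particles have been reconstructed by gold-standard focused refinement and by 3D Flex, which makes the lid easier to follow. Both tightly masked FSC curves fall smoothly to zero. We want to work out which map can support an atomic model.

Write each half-map as signal, shared error and independent noise, with shell powers S, C and N. If these components are uncorrelated,

FSC ≈ (S + C)/(S + C + N).

A shared deformation model can contribute C. Where S vanishes, C/(C + N) remains, but tight masking removes its solvent contribution.

Therefore, compare unmasked curves. High-frequency correlation exclusive to 3D Flex suggests overfitting, though this mechanism is unproven. If it appears, fit only the lid in that map, filtered to its local resolution and well short of the onset. Refine the complete proteasome against the focused map.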